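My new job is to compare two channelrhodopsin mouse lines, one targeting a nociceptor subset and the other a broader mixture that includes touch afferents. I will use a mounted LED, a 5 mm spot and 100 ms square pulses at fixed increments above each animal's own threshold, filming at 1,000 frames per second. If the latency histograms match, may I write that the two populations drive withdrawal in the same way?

Unequal light sensitivity is the obvious objection, and working from individual thresholds largely meets it. But "in the same way" is a claim about inputs generally, and I will have tried just one shape of input. A sharp onset may push different systems into the same response even though they would part company under a gentler one.

That happens with nociceptor-targeted and pan-sensory lines, whose modest differences under pulses widen under ramps, perhaps as touch input gets a chance to inhibit nociceptive signalling. My lines may or may not follow them. Still, matching histograms could tempt me to write off a real distinction.

I could claim only that they match under brief pulses. To go further I must vary how the light rises. I will pilot a 15 s linear ramp that makes the quicker line withdraw at around 1–2 s, then give it at least seven times to every mouse, counterbalanced with pulses. I will compare per-mouse coefficients of variation alongside medians, since two animals with the same typical latency can differ greatly in how reliably they produce it.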